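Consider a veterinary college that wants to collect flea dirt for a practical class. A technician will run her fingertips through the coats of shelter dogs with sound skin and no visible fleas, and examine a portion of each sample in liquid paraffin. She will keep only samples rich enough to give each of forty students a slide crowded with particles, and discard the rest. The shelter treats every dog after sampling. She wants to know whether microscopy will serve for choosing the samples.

Microscopy will serve well. The choice of test matters when small traces are being sought in fingertip brushings from dogs without visible fleas or extensive skin lesions. There, wet blotting paper reads positive more often than a paraffin slide, mainly in lightly contaminated samples, and it should be included if a trace would change treatment.

The technician, however, wants only samples that can fill forty slides. Either test suffices for contamination that heavy. A sample positive only on paper would be of no use to her class, whether its halo came from a stray fragment of dirt or from a bloody crust. Nor does any dog's care depend on her reading, since all will be treated.

She should brush the whole body vigorously over a clean surface, remove the hair and keep crusts out. She should then mount a portion in liquid paraffin under a 22 × 22 mm coverslip and scan at ×40 for dark red, comma-shaped or round particles. Where these are abundant, she can label the remaining debris and keep it for the class.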